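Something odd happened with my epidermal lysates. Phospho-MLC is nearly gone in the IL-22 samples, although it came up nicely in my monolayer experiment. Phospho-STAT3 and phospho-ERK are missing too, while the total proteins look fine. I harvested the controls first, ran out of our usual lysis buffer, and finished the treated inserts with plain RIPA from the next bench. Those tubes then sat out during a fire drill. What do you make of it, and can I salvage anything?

Almost certainly the samples were dephosphorylated in the tube. Plain RIPA lacks phosphatase inhibitors, and the warm wait would finish the job. Missing phospho-STAT3 is the giveaway, since IL-22 should raise it strongly.

Those phosphates can't be recovered, and the blot says nothing about IL-22's effect on MLC. The lysates may serve for rough total protein comparisons, though buffer is confounded with treatment. Any tissue you fixed or snap-frozen at harvest is still worth staining or extracting.

Otherwise, repeat with one batch of ice-cold buffer containing fresh phosphatase and protease inhibitors, alternating control and treated inserts. Phospho-MLC is especially labile, so lysing straight into hot SDS buffer is better still. Include a 15 to 30 minute IL-22 sample as your phospho-STAT3 positive control. If only phospho-MLC falls next time, that could be real, since psoriasis-like cytokine mixes can raise it in monolayers yet lower it in stratified epidermis, though IL-22 alone may differ.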